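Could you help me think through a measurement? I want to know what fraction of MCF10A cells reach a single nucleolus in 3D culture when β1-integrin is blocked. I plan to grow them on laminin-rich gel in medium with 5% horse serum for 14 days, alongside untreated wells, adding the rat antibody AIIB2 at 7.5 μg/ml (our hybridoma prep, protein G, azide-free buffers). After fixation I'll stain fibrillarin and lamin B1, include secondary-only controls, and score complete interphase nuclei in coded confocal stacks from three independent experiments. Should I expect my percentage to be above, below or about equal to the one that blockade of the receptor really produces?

The measured percentage would depart from the true one if the preparation did something besides block β1-integrin, or blocked it incompletely.

One possibility is that two weeks of exposure to rat immunoglobulin alters nucleolar number by itself. To matter, it would have to shift a sizeable share of cells between categories. However, MCF10A cells lack the classical Fc receptors of immune cells, and 5% horse serum already supplies roughly several hundred micrograms of immunoglobulin per millilitre. Another 7.5 μg/ml is unlikely to act nonspecifically, and the purified, azide-free preparation removes the obvious source of toxicity. A matched rat IgG well would document this.

Incomplete blockade would pull the result towards the untreated value. Protein G can co-purify bovine IgG if the hybridoma was grown in serum, lowering the real dose. Still, 7.5 μg/ml is about 50 nM, a normal working concentration for this potent antibody, so modest dilution should matter little provided it is replenished at each feed. Smaller, poorly developed colonies would confirm activity.

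Blockade may also arrest or kill some cells, leaving only survivors to be scored. That is part of the treatment's real effect, and it defines the denominator as the intact interphase cells present at day 14.

The percentage should therefore be about equal to the one that β1-integrin blockade really produces in those cells. It may well be lower than in untreated acini, whose maturation depends on laminin signalling, but that difference would be biological.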